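Can two things change while the measurement stands still? Follow bacteria by the heat they release, and add a metal. Their maximum growth rate may rise while their apparent affinity for food falls, leaving the observed rate much the same. Later growth phases may suffer more, too. You learn this only by taking the summary apart.

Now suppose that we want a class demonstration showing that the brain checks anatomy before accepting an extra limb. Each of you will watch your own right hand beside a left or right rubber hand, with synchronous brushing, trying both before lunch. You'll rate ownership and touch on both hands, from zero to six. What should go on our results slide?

One bar per condition would again squeeze two quantities into one. That bar is our growth rate, and the ratings are its hidden parameters. They needn't oppose each other, as in the bacteria. If one simply holds still, their mean shows half the other's change, and you might leave believing that anatomy hardly counts.

Here is what the analogy can't tell you: a wrong-sided hand lowers ownership, but double touch seems to survive nearly undiminished. So give ownership its own panel, join each person's two ratings, and run the paired test on those alone. Put touch in a second panel, where we expect little change.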